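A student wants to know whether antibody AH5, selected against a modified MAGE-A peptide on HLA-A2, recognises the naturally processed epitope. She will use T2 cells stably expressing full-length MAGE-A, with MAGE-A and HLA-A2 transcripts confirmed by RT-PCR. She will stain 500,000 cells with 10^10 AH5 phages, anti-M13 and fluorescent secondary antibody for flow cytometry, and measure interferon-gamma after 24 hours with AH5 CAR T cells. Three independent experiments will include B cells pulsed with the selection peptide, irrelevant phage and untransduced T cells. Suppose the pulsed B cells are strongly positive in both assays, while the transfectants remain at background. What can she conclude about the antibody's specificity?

The main difficulty is getting the peptide onto HLA-A2 in these particular cells. T2 cells lack TAP, the transporter that carries proteasome products into the endoplasmic reticulum. MAGE-A is an intracellular protein without a signal sequence, so its peptides will largely be stranded in the cytosol. RT-PCR can confirm both transcripts while this step fails completely. Some peptides bypass TAP, notably those from signal sequences, but you have no reason to assume yours does.

The controls also operate at a very different antigen density. As rough estimates, pulsing gives 10,000 to 100,000 complexes per cell, normal processing gives tens to hundreds, and T2 cells would probably give close to none. Your 10^10 phages amount to 20,000 per cell, or about 0.2 nM in 100 µL, and only a fraction may display antibody. Staining probably needs hundreds to thousands of complexes, so it could miss even normal presentation. CAR T cells may respond to tens or hundreds, but cannot compensate for absent peptide.

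AH5 might really depend on the modification in the selection peptide. However, that defect and a perfectly good antibody both predict background on these transfectants.

She can therefore conclude that AH5 recognises cells pulsed with the modified peptide, and that the phage and CAR work. She cannot conclude anything about the naturally processed epitope. I would first pulse T2 cells with titrations of native, modified and irrelevant A2-binding peptides, checking loading by HLA-A2 stabilisation. Then test processing with the CAR T cells on a TAP-competent, HLA-A2-positive line with and without MAGE-A, ideally using a T cell clone against the native epitope to confirm presentation.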